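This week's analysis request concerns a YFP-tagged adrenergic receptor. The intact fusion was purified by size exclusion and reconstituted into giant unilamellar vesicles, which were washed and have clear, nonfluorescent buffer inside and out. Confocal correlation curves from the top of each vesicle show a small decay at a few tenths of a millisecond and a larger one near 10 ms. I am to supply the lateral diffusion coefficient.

There is only buffer on either side of this bilayer, so all the tagged protein in my focus lies in one plane. In a living cell I would hesitate over a decay approaching a millisecond. The focus there reaches well into the cytoplasm, and receptor moving on internal membranes can pass for blinking. These vesicles have no such pool, and purification and washing have dealt with loose tag. YFP is known to flicker on this timescale, so the ordinary reading is appropriate.

I'll fit one 2D diffusion term with an exponential dark state:

G(τ) = (1/N)·[1 − T + T·exp(−τ/τT)]/(1 + τ/τD) + G∞

Here N is the apparent particle number, T and τT describe the flicker, and G∞ is the offset. A 3D term would add parameters with nothing physical to represent.

As always, I'll discard traces where the membrane drifted out of focus and inspect the weighted residuals. Then I'll calculate D = w₀²/(4τD) from the calibrated lateral radius w₀ and send the mean and spread across vesicles.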